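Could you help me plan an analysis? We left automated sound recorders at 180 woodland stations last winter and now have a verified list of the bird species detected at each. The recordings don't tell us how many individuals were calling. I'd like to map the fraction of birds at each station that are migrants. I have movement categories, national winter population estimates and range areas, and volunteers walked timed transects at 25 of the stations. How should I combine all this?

The customary move is to divide each population by its range area and use that density as a weight, but a national average says little about numbers in a particular wood. One passing member of a very numerous species could swamp your estimate. Your recorders supply presence lists, just as stacked range maps do, so the same caution applies.

I would proceed as follows.

1. Let every detected species count once, whether or not it has a population estimate. Divide the number of full migrant species by the station's species total. Treat altitudinal migrants and nomads separately.
2. Within each transect station, compare log abundance among movement categories by analysis of variance. If the categories are similarly abundant, omitting abundance costs little.
3. At widely separated transect stations, calculate the migrant share of effort-corrected counts. Regress your estimates on these shares and report R² and slope. Expect high shares to be underestimated.
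4. Switch to density weights only if they validate better on the same species.

Don't skip the transect comparison, because the evidence for this approach comes from coarse range maps and may not carry over to recorders.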